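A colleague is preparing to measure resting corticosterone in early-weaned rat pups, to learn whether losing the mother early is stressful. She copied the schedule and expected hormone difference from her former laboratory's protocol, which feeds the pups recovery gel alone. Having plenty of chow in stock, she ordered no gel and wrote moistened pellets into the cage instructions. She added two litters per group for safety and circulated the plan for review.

Extra litters cannot rescue an effect that the substitution removes. In separated, early-weaned mice, low-protein, vitamin-free gel tends to reduce weight and raise corticosterone, while moistened chow can leave both near normal. The rise she expects may therefore partly reflect malnutrition.

Whether rats behave similarly needs checking. She should read the gel's composition sheet and pilot several litters on each candidate diet against normally reared controls, recording weights under agreed humane endpoints. She should size the experiment from her chosen diet alone, and consider stress reactivity if resting values on chow barely differ.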